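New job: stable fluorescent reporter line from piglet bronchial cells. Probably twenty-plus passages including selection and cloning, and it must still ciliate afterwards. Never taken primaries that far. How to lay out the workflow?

I'd grow them on irradiated 3T3-J2 feeders with Y-27632 from isolation and introduce the reporter early by lentivirus. Ciliation usually fails well before growth does, so minimise doublings and test as you go.

- Start with two or three piglets, using F medium with 5 to 10 µM Y-27632 and, if available, 2% oxygen. Split before confluence, bank at P1 and confirm ciliation.
- Transduce at P1 or P2, aiming for about 30% positive cells to favour single copies. For constitutive expression, use EF1α, since CMV often silences.
- Sort by fluorescence and bank the pool. Antibiotic selection needs a kill curve and resistant feeders.
- Clone onto fresh feeders, keep 10 to 20 compact colonies, and freeze each early.
- Every five passages, test on collagen-coated inserts for three to four weeks at air-liquid interface in ambient oxygen, without feeders. Run them with and without Y-27632, as late passages may need it to stay intact. Include early parental cells as a control.
- Choose two or three clones on beating cilia, barrier, retained fluorescence and karyotype.

If you don't strictly need clones, stop at the sorted pool, which could save ten passages. If feeders are impractical, use collagen I and cFAD medium with 10% serum and 10 µM Y-27632, at 2% oxygen from isolation. After long feeder-free expansion in ambient oxygen, pig cells can look healthy yet detach after airlift. It's unclear when this starts or whether feeders prevent it, so keep testing. Should every clone fail, try BMI1 or TERT in your P1 stock and revalidate.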